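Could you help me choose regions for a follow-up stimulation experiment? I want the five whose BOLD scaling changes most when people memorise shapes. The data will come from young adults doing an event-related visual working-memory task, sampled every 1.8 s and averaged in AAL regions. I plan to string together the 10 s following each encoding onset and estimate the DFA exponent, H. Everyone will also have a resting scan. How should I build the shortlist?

Most people would subtract H for the uncut resting scan from H for the encoding series and rank the differences. That ranking mixes processing with condition. In these data, joining phase-locked segments generally raises H above the intact task value, while segmenting and shuffling rest lowers its H slightly. Expect most of the intact task-rest gap to disappear once both are cut.

Build a matching baseline instead. Join about sixty encoding segments in order. Cut an equal length of rest into nonoverlapping 10 s pieces, shuffle them and join them. Run DFA with quadratic detrending and windows from both ends, average the fluctuation functions across sessions for each region and condition, and fit every log-log slope over the same small scales.

Shuffled rest differs from task segments in order and gaps, so some processing bias may remain. Estimate the overall contrast with regions as random effects, then inspect the regional profile, where effects can be much larger. Shortlist the five regions with the largest differences between encoding and shuffled rest.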